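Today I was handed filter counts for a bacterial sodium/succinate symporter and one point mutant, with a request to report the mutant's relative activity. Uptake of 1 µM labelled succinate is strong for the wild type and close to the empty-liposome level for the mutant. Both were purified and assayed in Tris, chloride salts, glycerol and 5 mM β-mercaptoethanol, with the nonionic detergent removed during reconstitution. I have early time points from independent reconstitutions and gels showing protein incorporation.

The reductant here is β-mercaptoethanol, which has no carboxylate groups. Near-background succinate uptake would make me question the buffer if it held millimolar amounts of something with several carboxylates, such as TCEP, which can inhibit despite being larger than the substrate. Nothing in this recipe fits that description, and purification used the same ingredients, so there is no such carryover. The wild type also works in this very buffer. I have no reason to request new solutions or an additive titration.

I will do the ordinary analysis. For each reconstitution, I will subtract the empty-liposome counts at each time point, convert counts to moles using the specific activity and counting efficiency, and fit the early linear slope. I will divide that slope by the amount of incorporated protein, then express the mutant rate as a fraction of wild type, with uncertainty across reconstitutions.

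If the mutant slope cannot be distinguished from zero, I will give an upper bound. Provided incorporation was adequate, I will report that the mutation strongly impairs transport at this succinate concentration.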